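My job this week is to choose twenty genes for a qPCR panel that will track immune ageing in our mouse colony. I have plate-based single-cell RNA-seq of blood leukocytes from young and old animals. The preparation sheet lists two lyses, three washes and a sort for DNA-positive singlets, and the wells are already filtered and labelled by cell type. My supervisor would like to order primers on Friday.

A quick list of the top age differences could give us a panel that measures red-cell carryover. Reticulocytes can share a droplet with a leukocyte without changing its DNA signal, and their globin crowds out other reads. If that happens more in old mice, unrelated genes will seem to decline. Even after this much washing, I should be ready for globin in about two-fifths of wells, which is too many to throw away.

Before ranking anything, I will take log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt and average the four within each well. Dips in the histogram will mark my tier boundaries, and a smooth distribution will mean using the score directly. Convincing leukocytes with enough other reads stay in.

Next I will see how tiers divide among ages, mice and plates, then test age within each cell type, adjusting for tier and treating mice as replicates. How much adjustment helps is not established, so a gene only earns primers if its age effect also holds in wells without globin.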